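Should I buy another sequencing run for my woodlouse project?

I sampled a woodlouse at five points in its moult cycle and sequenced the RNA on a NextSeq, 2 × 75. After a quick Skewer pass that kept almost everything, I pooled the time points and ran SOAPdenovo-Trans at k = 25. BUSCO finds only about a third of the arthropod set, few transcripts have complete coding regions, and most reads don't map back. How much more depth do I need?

Reclean the reads you have before spending anything. Keeping nearly every base suits Trinity and Trans-ABySS, which gain a little completeness from it, but it can cost SOAPdenovo-Trans at k = 25 about half the BUSCO genes it would otherwise find. Residual errors and adapters are the suspected cause. Having all three of your measures low points towards cleaning, especially if GC content is also raised.

Check for adapters, put the raw files through Rcorrector, and give its output to Trimmomatic in paired mode, using your kit's adapter file:

`ILLUMINACLIP:adapters.fa:2:30:10 SLIDINGWINDOW:4:15 MINLEN:30`

You may lose close to one read in four. Don't relax the filter to get them back, and don't skip it because the reads are corrected.

Reassemble at k = 25 and repeat your three checks. Support for these thresholds comes from a narrow range of plant data, so that rerun is your test for woodlice. Then compare Trinity, the safer default, with SOAPdenovo-Trans at k = 21 or several k values. Given strictly filtered input, those settings can catch up with Trinity or overtake it.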